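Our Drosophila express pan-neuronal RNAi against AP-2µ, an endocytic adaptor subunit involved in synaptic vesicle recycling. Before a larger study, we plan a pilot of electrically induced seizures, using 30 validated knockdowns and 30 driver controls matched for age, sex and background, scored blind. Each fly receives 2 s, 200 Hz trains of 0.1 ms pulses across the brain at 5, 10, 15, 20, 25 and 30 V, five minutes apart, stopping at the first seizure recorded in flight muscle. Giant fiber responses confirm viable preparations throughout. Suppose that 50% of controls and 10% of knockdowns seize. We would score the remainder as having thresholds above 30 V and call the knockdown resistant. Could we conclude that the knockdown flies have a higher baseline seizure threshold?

The supposed result is 15 of 30 controls seizing against 3 of 30 knockdowns, a difference unlikely to arise by chance. Matching and blinding address background and scoring bias, and recording the remainder as above 30 V avoids inventing values for them. The issue is whether the procedure measures the threshold that each fly had before testing began.

Each train is intended as a probe, but it also delivers 400 pulses that can drive transmitter release without causing a seizure. A fly reaching the 30 V step has already received five trains, or 2,000 pulses. That activity can deplete vesicles and change excitability, so the later steps test a previously stimulated nervous system.

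This would matter less if both genotypes recovered equally. However, AP-2µ helps regenerate synaptic vesicles, making recovery one of the processes most likely to differ. Five minutes may suffice for controls while leaving knockdowns progressively depressed. A knockdown that would have seized at 20 V when fresh could then pass through 20, 25 and 30 V without seizing. The supposed result could therefore arise with equal baseline thresholds, or even lower ones in the knockdown.

The giant fiber responses do not exclude this possibility. They show that a robust pathway still transmits to muscle, which argues against death or lasting failure of the readout. That pathway has a large safety margin, however, and can keep responding while the central synapses that sustain a seizure are weakened.

Longer rests would help only if the recovery time were known, and shuffling the voltages would still leave most trials with a stimulation history. Giving each fly just one train removes that history. Depression within the train could still contribute, but it would be part of a fresh fly's response to that particular stimulus.

The pilot would thus show fewer seizures under this ascending protocol, without establishing a higher baseline threshold. To test that claim, assign previously unstimulated flies of each genotype at random to a single voltage, give each one train, and compare the fractions seizing across voltages. A knockdown curve shifted toward higher voltages would support a higher baseline threshold for these trains.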